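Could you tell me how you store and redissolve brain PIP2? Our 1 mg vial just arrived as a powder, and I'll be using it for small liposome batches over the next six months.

Dissolve it in chloroform:methanol:water at 20:9:1 by volume, then store it as dried, single-use aliquots. The usual ammonium salt dissolves poorly in chloroform alone.

1. Let the vial reach room temperature before opening it.
2. Add 1 mL of solvent directly with a glass syringe, giving 1 mg/mL, or about 0.91 mM.
3. Vortex until clear, with brief bath sonication if needed. If it stays hazy, add a little methanol and record the new volume.
4. Divide it among glass vials with PTFE-lined caps. A 50 µg aliquot supplies about 4.5 mol% in 1 µmol of total lipid.
5. Dry under nitrogen or argon, cap under the gas, and store in the dark at −20 °C, or preferably −80 °C. This should cover six months, provided you keep air away from the oxidation-prone arachidonoyl chains.
6. For each batch, warm one vial, redissolve in 100 µL of the same solvent, and rinse the vial once into your lipid mixture.

If you make liposomes often, a tightly capped working solution keeps for a few weeks at −20 °C.

When combining lipids, keep the mixture near 2:1 chloroform:methanol and dry it at 35 to 40 °C. This helps stop PIP2 from precipitating early and incorporating unevenly. Hydrate without calcium or magnesium, which cluster it.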